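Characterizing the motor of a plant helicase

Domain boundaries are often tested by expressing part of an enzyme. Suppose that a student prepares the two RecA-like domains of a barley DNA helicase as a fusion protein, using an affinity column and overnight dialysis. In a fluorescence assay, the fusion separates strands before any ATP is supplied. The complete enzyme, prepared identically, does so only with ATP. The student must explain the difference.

First ask whether the fusion brought its own fuel. A truncated motor may retain nucleotide that the complete enzyme loses, so identical handling is an inadequate control. Measure A260/A280 for both against dialysis buffer. Clean protein reads about 0.6, while values near 1 suggest nucleotide or nucleic acid. Continue dialysis until the ratio settles near 0.6, then compare original and treated protein at equal concentrations, with and without ATP. A restored ATP requirement supports carryover. Surviving activity justifies investigating nucleases or passive melting. Evidence for such retention is limited, so test each construct.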